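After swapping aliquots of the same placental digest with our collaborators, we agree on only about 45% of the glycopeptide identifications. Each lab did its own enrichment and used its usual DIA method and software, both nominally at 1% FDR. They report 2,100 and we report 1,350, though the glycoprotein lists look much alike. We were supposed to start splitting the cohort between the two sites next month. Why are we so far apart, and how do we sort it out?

Most likely your workflows sample different glycoforms of the same proteins, and your software assigns them differently. A nominal 1% FDR may not control glycan errors, so 2,100 isn't necessarily better.

- First, compare peptide sequence plus glycan composition, ignoring charge and ambiguous site localization.
- If one lab lacks whole compositions, check any library it used against its DDA identifications. FragPipe 22.0's default glyco-N-DIA workflow exports only glycans with UniMod identifiers, so others cannot be matched.
- Reprocess both datasets with one pipeline, checked library and glycan list, controlling peptide and glycan FDR. If they converge, it was informatics. Inspect conflicts for isotope errors, especially one NeuAc versus two fucoses.
- If not, swap enriched fractions and inject in triplicate. Differences following the fraction implicate enrichment, while those following the instrument implicate acquisition.

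Before splitting the cohort, agree one protocol and check quantitative agreement against within-lab repeatability. Balance cases and controls across sites, with a shared pooled QC. If agreement stays poor, run everything at one site.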